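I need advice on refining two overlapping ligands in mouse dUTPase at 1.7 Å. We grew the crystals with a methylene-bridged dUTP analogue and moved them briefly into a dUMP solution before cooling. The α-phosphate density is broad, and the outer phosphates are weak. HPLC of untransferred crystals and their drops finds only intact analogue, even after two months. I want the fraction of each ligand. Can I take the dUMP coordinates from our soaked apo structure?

Maps like yours arise when added dUMP displaces the analogue from some sites and diffraction averages the two populations. A soaked reference can mislead when product forms inside the crystal, where it may retain a freshly inverted phosphate. That situation calls for co-crystals aged to completion. Your HPLC shows no cleavage, however, so your dUMP entered from solution just as it did in the reference.

Go ahead with the soaked coordinates. Refine analogue at q and dUMP at 1 − q, estimate q from the β- and γ-phosphates, and inspect the final difference map.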